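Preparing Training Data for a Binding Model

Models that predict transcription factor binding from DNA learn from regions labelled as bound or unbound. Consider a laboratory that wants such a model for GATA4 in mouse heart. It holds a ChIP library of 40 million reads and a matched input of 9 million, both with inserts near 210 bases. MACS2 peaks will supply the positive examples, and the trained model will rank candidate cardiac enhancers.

The input is much shallower than the ChIP. This matters because MACS2 tests coverage against the larger of a genome-wide rate and local rates, and a supplied control provides those local rates. Where it underestimates ChIP background, noise may be labelled as bound, and false positives can outnumber true examples.

The labels must therefore be tested before training. Peaks are called once with the input and once without, using `--nomodel --extsize 210 -q 0.05` and otherwise identical settings. After blacklist filtering, a severalfold excess in the input run is grounds for suspicion.

Shared peaks and those unique to each run are then assessed separately on two measures: summit height relative to neighboring ChIP coverage, and motif frequency relative to matched random regions. When the additions are mainly flat and motif-poor, the positives should come from the no-control list, excluding obvious input pileups. When the input adds credible sites or chiefly removes artifacts, it stays.

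Support for this precaution is limited and does not establish that omitting controls is generally better.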